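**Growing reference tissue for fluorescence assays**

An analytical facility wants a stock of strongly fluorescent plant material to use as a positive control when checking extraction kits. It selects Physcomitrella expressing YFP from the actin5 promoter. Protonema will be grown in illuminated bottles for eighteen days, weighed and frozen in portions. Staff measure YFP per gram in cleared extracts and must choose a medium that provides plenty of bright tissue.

Raise this material in sugar-free Knop medium. Adding 1% glucose or sucrose for bulk can leave only a small fraction of the reporter by harvest, and glucose adds little growth. Abundant caulonema is no reassurance, since both sugar, which lowers product, and auxin, which raises it, induce these filaments.

For brighter tissue, compare 10 µM 1-naphthaleneacetic acid with no hormone in triplicate. Track YFP per gram and total YFP through day 18. Support for omitting sugar comes from just one line, and verifying it requires parallel cultures over all eighteen days.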